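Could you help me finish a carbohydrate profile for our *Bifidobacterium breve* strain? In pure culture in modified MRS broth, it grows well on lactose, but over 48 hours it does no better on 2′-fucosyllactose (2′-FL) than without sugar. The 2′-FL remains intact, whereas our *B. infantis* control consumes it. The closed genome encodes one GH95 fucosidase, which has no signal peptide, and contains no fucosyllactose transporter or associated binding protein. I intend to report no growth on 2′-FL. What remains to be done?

Report the negative as you intended, with the conditions beside it. Your genome annotation already explains the result.

A GH95 gene in an apparent non-user raises concern about the broth mainly when the enzyme is predicted to be secreted or the strain can import fucosyllactose. Some clostridia with a secreted enzyme, for example, look negative in Reinforced Clostridial Medium yet consume 2′-FL in yeast-Casitone medium. For such strains, you would change the medium and measure sugar disappearance before accepting a negative.

Your strain has neither route. Its enzyme is predicted to stay inside the cell, and it lacks the transporter that would deliver the sugar. This is common in *B. breve*, and such strains are not expected to grow alone on 2′-FL. There is no reason to search through further broths.

Write that the strain neither grew on nor depleted 2′-FL in modified MRS over 48 hours. Give the sugar concentration, both positive controls and the two genomic findings. Keep the statement to pure culture, since this assay does not establish behaviour in the gut.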